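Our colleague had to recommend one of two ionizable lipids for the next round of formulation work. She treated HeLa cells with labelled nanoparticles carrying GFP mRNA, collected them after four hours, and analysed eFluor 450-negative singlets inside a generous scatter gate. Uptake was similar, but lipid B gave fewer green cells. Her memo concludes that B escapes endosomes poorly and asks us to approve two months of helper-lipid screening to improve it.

Hold the approval until she has back-gated the particle-positive, GFP-negative events onto scatter. Lipid B may simply injure more cells. Such cells drop in forward scatter, retain nearly normal particle signal and barely express. Roughly half can pass an eFluor 450 gate, although propidium iodide (PI) and Annexin V reveal practically all of them. That gap is established only for HeLa at a 1:2,500 dye dilution, so she should check her own conditions.

For each lipid, she should incubate unfixed cells with PI at 5 µg/mL and titrated Annexin V in calcium-containing binding buffer for 15–30 minutes, dark and at room temperature, then dilute in that buffer and acquire unwashed. Parallel wells with non-fluorescent particles and cargo avoid channel conflicts.

The revised memo should compare expression in stain-negative cells of the main scatter population, and give counts, frequency, uptake and expression for both populations. If B's deficit disappears among healthy cells, the problem to work on is toxicity. If it persists, an escape screen becomes reasonable.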